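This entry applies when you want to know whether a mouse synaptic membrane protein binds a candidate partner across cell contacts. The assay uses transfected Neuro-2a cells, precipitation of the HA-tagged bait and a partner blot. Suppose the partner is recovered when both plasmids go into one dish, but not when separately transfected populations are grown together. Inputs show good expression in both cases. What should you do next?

The usual first move is to load more sample or expose for longer, then declare the interaction cis-only if the lane stays empty. Neither step tests whether the bait cell needs the partner too. That requirement does occur: in HEK-293T cells, overexpressed β8 integrin co-precipitates detectable Nrp1 from neighbours only when the integrin cells also express Nrp1. The observation is confined to one pair on unquantified blots, and whether it extends to neural cells or your proteins has to be checked directly.

1. Obtain two distinguishable versions of the partner, starting with orthologues such as mouse and human. Confirm that your antibody detects the human version and gives no band in lysate containing only the mouse version.

2. Separately transfect four populations with bait alone, bait plus mouse partner, human partner alone, and empty vector.

3. At 24 hours, trypsinize and mix each bait population with human-partner cells. Grow them together for 48 hours. The bait-plus-partner mix is the key addition.

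4. Grow each bait population with empty-vector neighbours too. A band in these precipitates means the antibody detects something besides the neighbours' transfected protein, for example co-precipitated mouse partner.

5. Lyse each bait population and the human-partner cells separately, then combine them. A band in this precipitate, with step 4 clean, means association can occur after lysis.

6. Precipitate HA from all samples, blot for the human partner, and divide its signal by the bait recovered.

If the bait-only mix now gives a band missing from its own controls, no added partner is needed. If either control is comparable to the bait-plus-partner co-culture, do not call the interaction trans, as your original negative may be right. If both co-cultures are empty, record that no trans complex was detected under these conditions. If the bait-plus-partner co-culture alone is positive, report evidence for a trans complex requiring partner in the bait cells, and state that movement of protein or plasmid between cells has not been ruled out.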